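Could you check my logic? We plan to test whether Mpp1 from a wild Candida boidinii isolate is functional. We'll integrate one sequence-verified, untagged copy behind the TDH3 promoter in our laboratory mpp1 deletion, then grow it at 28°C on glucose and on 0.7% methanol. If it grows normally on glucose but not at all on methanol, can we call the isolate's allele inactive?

Your test strain will differ from the wild type in two ways: the protein's sequence and the control of its production. Whenever a gene that is normally turned up for a task is moved to a housekeeping promoter, failure may simply mean that there is too little product during that task. The promoter's strength in other conditions is no guarantee.

For you, the task is using methanol. Native MPP1 expression rises steeply after the shift, while protein made from TDH3 on glucose declines. Alcohol oxidase and dihydroxyacetone synthase are then weakly induced, so you could condemn a perfectly good allele. Growth on glucose doesn't test any of this.

You couldn't call it inactive, because in C. boidinii one TDH3-driven copy of normal MPP1 also gives no growth on methanol. Even three copies fall short of the induced native transcript level, giving slow growth with lingering formaldehyde. Nor would rescued growth show that the response to methanol concentration had returned.

Put each allele, laboratory and wild, under the native promoter in single copy. If you must use TDH3, build one, two and three verified copies of each, and compare their transcripts with the native-promoter control before the shift and hourly for four hours. Follow growth and supernatant formaldehyde for several days, and judge the new allele only at a dosage where the laboratory allele works.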